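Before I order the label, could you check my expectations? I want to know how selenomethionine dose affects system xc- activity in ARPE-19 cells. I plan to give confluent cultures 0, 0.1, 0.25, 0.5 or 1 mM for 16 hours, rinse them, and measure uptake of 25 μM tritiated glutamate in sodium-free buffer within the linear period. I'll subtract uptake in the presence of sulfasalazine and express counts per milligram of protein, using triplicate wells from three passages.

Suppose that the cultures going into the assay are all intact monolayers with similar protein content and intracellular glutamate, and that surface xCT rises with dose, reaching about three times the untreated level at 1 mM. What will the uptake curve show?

If this curve turned out to mislead you despite clean controls, I would first look back at the 16-hour treatment. Millimolar selenomethionine can stress cells, and sulfasalazine subtraction wouldn't reveal that. However, to hide a threefold increase, injury would have to remove about two thirds of the transport capacity per milligram of protein. Intact monolayers with similar protein and intracellular glutamate argue strongly against that, since leaky cells lose glutamate. The retained glutamate also means that this exchanger has a similar supply of internal substrate at every dose. Mild oxidative stress may well be what induces xCT, but the resulting uptake would still be real transporter activity.

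The other place I would look is the step between surface protein and working transporter. xCT needs its partner 4F2hc, and leftover compound could conceivably compete with the label. But xCT generally reaches the surface already paired with 4F2hc, so your surface measurement largely covers the first point. Selenomethionine is a neutral amino acid and a poor match for this anionic transporter, and rinsing removes most of it anyway. Neither effect is likely to flatten the curve. Sodium-free buffer suppresses the sodium-dependent glutamate carriers, and within the linear period, uptake at a fixed 25 μM should scale with the number of active transporters.

I expect sulfasalazine-sensitive uptake per milligram to rise with dose, roughly tracking surface xCT and reaching about three times the untreated value at 1 mM. Total uptake will show a somewhat smaller fold change because it includes background. Whether the curve is straight or begins to level off will depend on xCT induction at the intermediate doses, but nothing you describe predicts a downturn. I would go ahead and order the label.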